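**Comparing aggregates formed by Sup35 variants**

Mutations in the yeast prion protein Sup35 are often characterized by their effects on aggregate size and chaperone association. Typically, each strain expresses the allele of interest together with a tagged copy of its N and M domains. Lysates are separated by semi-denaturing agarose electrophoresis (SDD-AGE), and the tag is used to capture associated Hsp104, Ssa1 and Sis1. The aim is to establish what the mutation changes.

The tagged NM fragment must be treated as an active component of the aggregates. Its presence can abolish a size difference between variants, producing a consistent false negative. The customary precautions of single-copy integration, native promoter and matched mutation do not exclude this. Each mutant therefore requires the following checks, of which the first is decisive.

1. **Establish the reference.** Perform SDD-AGE on wild-type and mutant strains that contain no tracer and express comparable amounts of Sup35. Claims about the mutation rest on these strains.

2. **Tag the whole protein.** Where capture requires an epitope, insert a small one between the M and C domains of full-length Sup35 bearing the relevant mutation.

3. **Verify the construct.** Separate tagged and reference pairs on the same gel. Reject any tracer that fails to retain the direction and approximate extent of the difference.

4. **Express binding per unit of aggregated protein.** Heat parallel samples in SDS at 53°C and 100°C, and quantify the Sup35 entering an SDS-polyacrylamide gel. The ratio of the first signal to the second is the soluble fraction, s. With the verified tracer, binding equals co-captured chaperone / [captured Sup35 × (1 − s)].

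5. **Corroborate marginal or absent shifts.** Expose tracer-free cultures to 3 mM guanidine hydrochloride for about 12 hours, ending treatment before curing. Remove the drug and follow the number of heritable seeds. When conversion is unaltered, delayed recovery accompanied by larger aggregates and increased soluble protein signifies defective fragmentation. A weakened Hsp104 allele can accentuate a defect that steady-state seed counts fail to reveal.

The evidence for masking is narrow, covering one deletion just beyond the oligopeptide repeats, in strong [PSI+] and one genetic background. Other alleles may be reported faithfully. When only fragment-bearing strains are available, describe a negative result as no detectable difference in that fragment's presence, and regard the mutation's effect as undetermined.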